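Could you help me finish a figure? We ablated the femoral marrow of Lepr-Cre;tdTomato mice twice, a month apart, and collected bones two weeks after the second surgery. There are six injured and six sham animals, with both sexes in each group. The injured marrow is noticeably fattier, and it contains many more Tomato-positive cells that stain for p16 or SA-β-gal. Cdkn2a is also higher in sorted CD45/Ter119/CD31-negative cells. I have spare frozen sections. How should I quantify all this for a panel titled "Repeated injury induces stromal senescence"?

Find out which cells carry the stain before choosing that title. Repeated injury pushes Lepr stroma to become adipocytes, which keep Tomato, and these adipocytes are the likely source of most of your signal. Their thin rims and flattened nuclei easily pass for neighboring stromal cells. Your qPCR cannot decide the matter, because the sorted fraction is mixed and has lost most mature adipocytes.

1. Co-stain each senescence marker with perilipin and a LepR antibody. Use adjacent sections if you run out of channels.
2. Collect z-stacks and establish which cell owns each positive nucleus. Take the most care at the edges of fat cells.
3. Classify every Tomato-positive cell as an adipocyte, perilipin-negative LepR-positive stroma, or other.
4. For each mouse and class, count total cells (N) and marker-positive cells (P) per marrow area. Calculate the share, P divided by P summed across classes, to locate the signal. Calculate the rate, P/N, to see how often each class is positive.
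5. Compare N and the rate with shams. More adipocytes at the same rate means the composition changed. Your title needs at least a higher rate within stroma. Examine the sexes separately, since females can accumulate more fat and positive cells.
6. If you can, confirm the assignment in separate p16-creER reporter mice, giving tamoxifen two days before harvest and staining for perilipin and LepR.

For now, report increased senescence-associated markers in Lepr-lineage cells, with adipocytes as the likely source. If the counts agree, say that the increase lies predominantly in Lepr-lineage adipocytes, with limited stromal signal.

The evidence behind this expectation is limited, so rely on your own proportions. A senescent stromal minority remains possible, and staining does not prove that adipocytes are functionally senescent or hinder repair. Test stromal function separately through colony formation and osteogenesis.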